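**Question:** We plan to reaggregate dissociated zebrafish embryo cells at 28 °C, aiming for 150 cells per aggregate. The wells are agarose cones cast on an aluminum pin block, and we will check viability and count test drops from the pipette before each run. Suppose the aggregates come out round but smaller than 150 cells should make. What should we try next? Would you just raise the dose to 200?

**Best answer:** Most people would blame dead cells or short deliveries, but your checks before each run cover the suspension.

They leave out the trip between the place where you count and the place where the cells are needed. Anything small that slides down a surface can snag on its texture, even with no chemical attraction, and a soft material can tear as a rigid form is pulled out of it.

Your cells must slide down gel that has been parted from aluminum. If some stop on the way, the rest can still round up, and you might conclude that these cells pack tightly or survive poorly when fewer had simply arrived. Seeding 200 could restore the average size while leaving each well's count unknown.

Preliminary evidence from copper molds is that demolding damage can strand a tenth to a half of seeded cells, most for days, although agarose is non-adhesive. Polishing or coating the mold helps little. For your block and cells this is only a suspicion, so treat 150 as a maximum and look. Seed labeled cells in several spare wells per casting batch, image from rim to bottom at your starting time, and subtract cells outside the aggregate from the delivered count. Confirm by counting nuclei in a few early aggregates. If the walls hold many cells, try shaping the wells with an air jet while the agarose sets, and image again.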